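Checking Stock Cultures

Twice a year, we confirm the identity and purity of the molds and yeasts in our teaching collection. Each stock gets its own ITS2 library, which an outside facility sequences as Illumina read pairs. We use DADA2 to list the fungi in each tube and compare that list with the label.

Window-trim every library before filtering. Some species' reads degrade abruptly halfway, so the stock organism can drop out, leaving trace contaminants looking dominant.

1. Remove primers and read-through, because they are artificial sequence.
2. Use paired-end Trimmomatic with SLIDINGWINDOW:5:20, because poor tails defeat both filtering and merging.
3. Process intact pairs in DADA2 with truncLen=0, because ITS2 lengths differ.
4. Divide merged by raw counts to expose heavy losses. Soften the trimming if it destroys overlap.
5. Compare identifications with growth on plates, since few species have been tested this way.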